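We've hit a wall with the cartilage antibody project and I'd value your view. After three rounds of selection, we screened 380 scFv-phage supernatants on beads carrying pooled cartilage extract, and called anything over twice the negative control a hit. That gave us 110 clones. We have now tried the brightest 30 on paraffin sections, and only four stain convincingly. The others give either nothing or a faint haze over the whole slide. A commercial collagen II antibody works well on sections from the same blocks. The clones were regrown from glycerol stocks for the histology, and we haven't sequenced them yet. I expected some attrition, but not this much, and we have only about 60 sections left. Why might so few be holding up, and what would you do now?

Most likely, many hits were never specific. Twice background is a loose cutoff, and choosing the brightest favours high producers and sticky clones, which fits the haze. Genuine binders may also recognise epitopes that are masked or destroyed in paraffin sections, even though collagen II stains. Poor phage rescue on regrowth is the third possibility.

I would pause the histology and do this:

- Retest all 110 at roughly matched titre on extract beads and irrelevant-protein beads. Keep those at least fivefold above both control beads and irrelevant phage. Run a control phage dilution series first. If background climbs with titre, try adding anti-pVIII directly to the bead and phage mixture and washing only afterwards, since free phage probably absorb excess antibody. Keep that order if background flattens and your four successes stay positive.
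- Include the preparations used for histology. If they now fail while the original supernatants bind specifically, rescue again from single colonies.
- Sequence the survivors and your four successes, so duplicates don't consume sections.
- Spend about 12 sections comparing hyaluronidase, pepsin and gentle heat retrieval, using a working clone, two specific nonstainers and irrelevant phage. Citrate at 60°C overnight lifts less cartilage than boiling.
- Test the best 15 to 20 unique clones under the winning condition, reserving the remaining sections for confirmation.

Try persistent nonstainers on frozen cartilage, and hazy but specific clones as soluble scFv or scFv-Fc. Meanwhile, move your four forward, as that is a respectable yield from a selection that never involved fixed tissue.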